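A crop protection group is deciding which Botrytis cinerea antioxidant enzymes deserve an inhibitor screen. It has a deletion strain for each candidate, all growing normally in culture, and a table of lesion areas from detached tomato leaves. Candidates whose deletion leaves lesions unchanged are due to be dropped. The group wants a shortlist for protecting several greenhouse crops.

Lesion size equals a host baseline multiplied by a host-specific strain effect. Dividing by the parent cancels only the baseline, so tomato ratios can discard targets that matter elsewhere.

Before shortlisting, test all strains simultaneously on several hosts, including attached bean, Nicotiana benthamiana, Arabidopsis and your crops. Fit strain × host, accounting for run and plant, and rank by host if supported.

Removing the oxidative burst should help detoxification mutants disproportionately. Therefore divide mutant/parent on burst-impaired Arabidopsis by mutant/parent on normal plants. A confidence interval above one supports that mechanism.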